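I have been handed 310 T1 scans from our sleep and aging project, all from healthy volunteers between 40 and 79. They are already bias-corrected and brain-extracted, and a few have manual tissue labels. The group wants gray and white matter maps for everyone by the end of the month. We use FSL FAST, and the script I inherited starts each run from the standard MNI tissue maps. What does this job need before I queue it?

The script's starting point has to change. MNI priors can push FAST toward too much white matter and too little gray, even when they only initialize it. I can't escape that by averaging its outputs into cohort priors, because shared errors survive averaging.

So my first pass will use no priors, in native space, and I'll inspect the partial volume maps for recurring mistakes. For each decade, I'll match gray matter intensities, align the scans rigidly to MNI, and average. I'll repeat nonlinear registration and averaging, coarse to fine, until the root mean square change between templates plateaus. Applying the final warps to the partial volume maps and averaging by tissue gives me my priors.

Then I'll register the appropriate decade's priors to each person and rerun FAST with `-A` for the maps, `-a` for the transform, and `-P`. I mustn't forget that last flag, which keeps them active in the final classification.

Evidence at older ages is indirect, so I'll hold out the labeled scans and compare each tissue's Dice overlap and signed volume error against prior-free and MNI-seeded runs.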